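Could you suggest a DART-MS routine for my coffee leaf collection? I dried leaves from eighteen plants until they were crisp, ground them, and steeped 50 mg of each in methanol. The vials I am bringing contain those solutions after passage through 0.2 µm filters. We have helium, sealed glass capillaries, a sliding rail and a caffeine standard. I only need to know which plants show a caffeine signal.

Most people would dip a glass capillary in each vial and pass it through the gas, and that is the right choice here.

Dried plant material causes trouble when the solid itself meets the stream. Powder blows about, and even a whole leaf in forceps can scorch and drop fragments into the inlet. In that case, you would clamp a few milligrams in the tip of a folded filter-paper cone on the gas axis. Your filters have already removed the solids, so paper would have nothing to retain and might cost you signal. Proceed as usual.

1. Calibrate in positive mode, using your normal source spacing and helium flow. A gas temperature near 300 °C is a reasonable start.
2. Record a clean capillary, then one dipped in methanol that has passed through the same kind of filter. These show what the room, solvent and filter contribute.
3. Run a dilute caffeine standard and locate the protonated molecule at m/z 195.088. Adjust the temperature and rail position until the response is repeatable, then check that a blank returns to baseline.
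4. Dip the sealed end of a fresh capillary a few millimetres into an extract. Let the methanol evaporate so that no hanging drop remains.
5. Move it through the stream at a fixed rail speed. Measure each extract three times, with new glass each time.
6. Put a solvent blank between plants. If a strong extract leaves a lingering signal, wait for it to clear and dilute that extract.
7. Score a plant as presumptively positive when all three readings show the correct mass, clearly above the blank, with a signal-to-noise ratio over 3.
8. Finish with the standard to confirm that the response has held.

Report the remaining plants as not detected under these conditions. Use LC-MS/MS if you later need confirmed identities or concentrations.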